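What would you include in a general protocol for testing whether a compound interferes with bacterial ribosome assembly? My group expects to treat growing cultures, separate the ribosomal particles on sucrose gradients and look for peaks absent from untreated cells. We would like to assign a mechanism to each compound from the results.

Build it around time-matched controls, since an untreated comparison can't show that a new peak is specific. Vancomycin, a cell-wall inhibitor, gives E. coli at 15°C a particle that sediments with 50S precursors. Other species, temperatures and cell-wall drugs remain open questions, so test yours.

1. Determine doubling time and minimum inhibitory concentrations at your working temperature. Run vehicle, cell-wall and translation inhibitors, and your compound, at matched multiples.
2. Add [14C]-uridine with each treatment. Record label and A260 early and around one doubling. If the cell-wall control shares a peak, try comparing earlier.
3. Measure unprocessed rRNA by primer extension against equivalent vehicle fractions, and proteins by mass spectrometry.
4. Wash labeled cells, including vehicle cells, and chase with a 1000-fold excess of unlabeled uridine. Productive precursors mature, but a peak that stays could still be a dead-end intermediate.
5. Verify that bulk translation, cell-free translation and ribosomal protein synthesis continue.

Steps 3 and 4 haven't been shown to tell vancomycin's particle from a precursor. Assign the mechanism only when the whole set supports it.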